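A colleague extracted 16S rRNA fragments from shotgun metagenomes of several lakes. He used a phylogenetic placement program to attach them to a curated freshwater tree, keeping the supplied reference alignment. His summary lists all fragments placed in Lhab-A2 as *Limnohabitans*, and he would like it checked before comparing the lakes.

Shotgun fragments inherit reference errors just as amplicons do. Slight misalignment can confuse close genera, and Lhab-A2 appears to hold both *Limnohabitans* and *Polaromonas* relatives, so even confident placement there cannot establish the genus. He should add long sequences from cultures of every neighbouring genus, remove all gaps, and realign references and fragments together. He should then rebuild the trees at full length and trimmed to each covered region. Only fragments that consistently join a supported *Limnohabitans* branch should count. The rest of the uncertain fragments keep their family and tribe labels.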